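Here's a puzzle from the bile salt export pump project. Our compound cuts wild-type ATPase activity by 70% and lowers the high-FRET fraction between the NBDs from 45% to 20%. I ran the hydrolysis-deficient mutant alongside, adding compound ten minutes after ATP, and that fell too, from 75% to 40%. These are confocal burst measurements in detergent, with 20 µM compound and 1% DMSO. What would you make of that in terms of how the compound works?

My best bet is that the compound stabilizes an NBD-separated, probably inward-facing state, and inhibits ATPase activity by making closure less favorable. The mutant result suggests that this does not require hydrolysis and argues against trapping a closed dimer. The odds of being high FRET fall about 3.3-fold in wild type and 4.5-fold in the mutant, consistent with one mechanism in both.

It doesn't show that the compound pries closed dimers apart. The 75% tells you how many molecules are closed, but not how long each stays closed. Depending on the transporter, such mutants can reopen within tens of seconds or hold for many minutes, so yours may reopen spontaneously during your incubation, letting the compound capture the open state.

I'd consider three explanations, in this order:

1. The compound binds the transmembrane cavity or an allosteric site and hinders closure. Titrate it from about 0.1 to 50 µM, solubility permitting, and look for similar potencies by FRET and ATPase. Weaker potency with added taurocholate would support binding in the substrate pocket.
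2. It competes with ATP, which would give the same pattern. Repeat the titration at 0.5 and 5 mM Mg-ATP. Rescue by ATP fits competition, although allosteric opposition to closure can also do this, whereas persistent inhibition with a lower Vmax argues against simple competition.
3. It aggregates or destabilizes the protein in its micelle, which is plausible for a hydrophobic compound at 20 µM. Look for a steep dose response, unusually long, bright bursts, or failure to recover after dilution. If you see these, lower the concentration and repeat in nanodiscs.

First, check your existing bursts for changes in stoichiometry and directly excited acceptor brightness, if you used alternating excitation. Acceptor quenching could exaggerate the FRET shift, though it wouldn't explain the ATPase result. Also run a time-matched 1% DMSO control to exclude the mutant simply decaying.

The most useful next experiment is the compound titration at two ATP concentrations. To distinguish capture from active opening, compare the mutant's opening rate after adding compound with that after removing ATP with hexokinase and glucose. Clearly faster opening with compound would suggest that it acts on the closed state itself.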